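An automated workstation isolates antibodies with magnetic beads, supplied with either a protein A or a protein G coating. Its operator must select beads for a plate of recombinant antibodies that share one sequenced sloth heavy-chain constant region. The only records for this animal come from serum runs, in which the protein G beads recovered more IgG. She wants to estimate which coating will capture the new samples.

Serum recovery is a weighted average over subclasses. Below bead capacity, R = Σ fᵢrᵢ, where fᵢ is a subclass's share and rᵢ its captured fraction. A recombinant's recovery depends on just one rᵢ, which can be high despite low R if its share is small. Serum therefore cannot exclude protein A. Indeed, recombinant black flying fox IgG1 binds both ligands although flying fox serum prefers G. To predict the relevant term, identify the subclass and compare its CH2–CH3 contact residues with human IgG1. Try beads whose footprint is largely conserved, and verify capture by comparing bound and unbound heavy chain.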